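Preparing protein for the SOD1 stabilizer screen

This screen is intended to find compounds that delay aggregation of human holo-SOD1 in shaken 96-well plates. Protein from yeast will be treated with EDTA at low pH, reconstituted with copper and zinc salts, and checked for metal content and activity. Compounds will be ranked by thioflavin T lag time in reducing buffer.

1. Compare maleimide-PEG gel shifts of untreated, apo and reconstituted stocks. Reconstitution eliminates most free cysteine labeling, which metal and activity checks miss.
2. Pilot without compounds, because reconstituted protein reportedly can stay soluble where untreated protein aggregates.
3. If yours does, strip it again, confirm metal loss, relabel and repeat the pilot beside the original apo stock. Only restored aggregation implicates metals, and without restored labeling that applies only to modified SOD1.
4. If the original apo stock alone aggregates, the batch is lastingly altered. Screen untreated protein of stated occupancy.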